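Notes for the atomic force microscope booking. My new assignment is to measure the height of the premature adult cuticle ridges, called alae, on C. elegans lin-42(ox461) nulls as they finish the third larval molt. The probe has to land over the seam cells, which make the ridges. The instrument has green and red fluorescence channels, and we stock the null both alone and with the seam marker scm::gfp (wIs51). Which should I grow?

Most people would grow the green strain and aim at the glow. But wIs51 all but abolishes early alae in this null, whereas virtually every unmarked animal has them. I'd be scanning smooth cuticle and blaming the probe.

The red seam marker elt-5::his-24::mCherry (gaIs233) keeps the null's alae frequency intact, so it would do for practicing my aim. Whether it subtly alters the ridges is unsettled, though, and I'm measuring their dimensions. I'll grow well-fed unmarked nulls, locate ridges by differential interference contrast, and take my heights from those.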